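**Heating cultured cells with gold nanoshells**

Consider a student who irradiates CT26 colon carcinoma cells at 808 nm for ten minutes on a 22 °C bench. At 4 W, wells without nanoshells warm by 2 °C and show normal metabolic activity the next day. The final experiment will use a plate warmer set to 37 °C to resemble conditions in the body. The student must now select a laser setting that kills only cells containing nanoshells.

Expect 4 W alone to harm the warmed cells. Starting at 37 °C can reduce tolerated power three- to fivefold, here to around 1 W. Thermal dose calculated for 39 °C looks negligible, but the cells may be hotter than the medium's reading.

Irradiate particle-free wells on the warmer at 0, 0.4, 0.8, 1.2, 1.6 and 2 W. After 24 hours, divide blank-corrected signals by that of equally warmed, unirradiated wells. Select a power below the first decline, retaining 90% viability across three experiments. The estimated reduction rests on limited evidence, so this titration decides.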